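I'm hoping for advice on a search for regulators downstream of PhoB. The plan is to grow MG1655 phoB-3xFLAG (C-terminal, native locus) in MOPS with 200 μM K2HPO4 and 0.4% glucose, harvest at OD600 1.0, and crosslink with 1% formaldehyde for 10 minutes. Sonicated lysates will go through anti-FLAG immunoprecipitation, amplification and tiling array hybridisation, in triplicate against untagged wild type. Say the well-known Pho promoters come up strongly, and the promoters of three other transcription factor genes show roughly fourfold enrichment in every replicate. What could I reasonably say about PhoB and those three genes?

My first question is whether PhoB will be active at harvest. MOPS supplies no phosphate, glucose is in excess, and 200 μM phosphate is roughly what growth to this density consumes, so the cells should be entering starvation. Strong recovery of the known Pho promoters would confirm that the timing worked.

Next I wonder about the tag. It is acidic and sits beside PhoB's C-terminal DNA-binding domain, so it could weaken binding or contact with RNA polymerase. To mislead me here, though, it would have to create three new binding preferences while preserving the normal ones. With expression from the native locus and the known sites strongly occupied, that seems unlikely. Missing a few weak sites is more plausible, and would not undermine those found.

Formaldehyde links proteins to each other as well as to DNA, so PhoB could be captured through a neighbouring protein, and heavily transcribed regions can give modest spurious signals. Antibody cross-reaction, sticky beads, amplification bias and probe behaviour are largely shared with the untagged control, so they are poor explanations for a consistent fourfold difference. Sonication leaves fragments of a few hundred bases, which mainly matters if a promoter is shared with a divergent gene. Discrete peaks over plausible Pho boxes would make indirect capture a small concern.

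I would say that PhoB associates with these three promoter regions in vivo under phosphate limitation, making the genes good candidate direct targets and possible downstream regulators. Fourfold enrichment is credible even if the classic promoters are much stronger. It does not establish whether PhoB activates, represses or affects them at all. For that, I would compare their transcripts in wild type and a phoB deletion at high and low phosphate, then mutate the predicted Pho box in any responsive promoter.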